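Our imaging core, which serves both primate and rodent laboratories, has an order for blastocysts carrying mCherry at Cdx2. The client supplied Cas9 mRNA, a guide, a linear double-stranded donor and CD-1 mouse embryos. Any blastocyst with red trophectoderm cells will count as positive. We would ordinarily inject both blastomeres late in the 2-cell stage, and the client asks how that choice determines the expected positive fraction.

Let p be the probability that an injected cell gives rise to tagged descendants. It fails with probability 1 − p. An embryo is negative only when all n injected cells fail, so, assuming independence, the positive fraction is

F = 1 − (1 − p)^n.

For a zygote, F = p₁. For two blastomeres, F = 1 − (1 − p₂)². Waiting therefore pays when

p₂ > 1 − √(1 − p₁).

At low rates, this means that each blastomere must retain more than about half of the zygote's success probability.

Extra cells cannot compensate if p drops below that threshold. This appears to happen in cleaving cynomolgus embryos, for reasons still untested, and is why monkeys are injected as zygotes by default.

This order uses CD-1 mice. Their 2-cell embryos have a long G2 phase and open chromatin, and typically yield around twice the zygote knock-in rate, so the condition should be met. Proceed as usual, injecting both blastomeres 45–48 hours after hCG. Report red blastocysts per injected embryo and sequence both junctions.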